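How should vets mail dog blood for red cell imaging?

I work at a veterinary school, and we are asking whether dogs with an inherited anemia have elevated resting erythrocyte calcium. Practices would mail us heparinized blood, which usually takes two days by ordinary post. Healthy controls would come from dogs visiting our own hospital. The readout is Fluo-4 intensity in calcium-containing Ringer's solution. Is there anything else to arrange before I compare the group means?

A straight comparison could blame the anemia for calcium that rose because of the mail. Red cells kept warm for days use up glucose and ATP and become leaky, whereas your hospital controls would be fresh. Switching to unrefrigerated EDTA would not solve that.

Send the practices citrate-phosphate-dextrose-adenine (CPDA) tubes. Tell them to draw the full stated volume, chill it straight away and ship at 4°C, wrapped so it cannot freeze. Each should enclose blood from a healthy dog, collected the same way. Don't worry much about citrate binding calcium or cold slowing the pumps. The aim is to deliver sound, well-fed cells to your Ringer's. Include glucose when washing and loading, and standardize the wait so that any calcium spike has passed.

This advice rests on sparse human evidence, with inconsistent results between labs, so verify it in dogs. Image affected and healthy blood immediately, then daily through 72 hours of refrigeration with some shaking. Express each result relative to that dog's starting value, and watch for hemolysis. Unless drift is minor compared with the disease effect, have the dogs brought in.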